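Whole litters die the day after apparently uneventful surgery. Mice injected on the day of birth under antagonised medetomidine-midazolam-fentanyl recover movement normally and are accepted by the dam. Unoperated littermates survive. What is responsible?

The likeliest cause is the anaesthetic regimen at this age. Before about 48 hours, this mixture at standard doses can kill pups 12 to 24 hours after an apparently normal reversal. The mechanism is uncertain, but immature heart and lung function is suspected. Surviving littermates argue against the dam or cage, although they do not separate anaesthesia from surgery.

I would stop using the mixture in the first two days, and would not rely on lower doses or extra nursing. To keep it, inject at 48 to 72 hours after the last pup's birth, when it is generally tolerated, accepting less spread from a ventricular injection. The boundary is approximate, so aim for 54 to 60 hours and pilot a few pups with your vet. If you need P0, switch to isoflurane, about 3 to 4% for induction and 2 to 3% for maintenance, or brief hypothermia if approved.

Next, consider a dilution error or excess fluid, since anaesthetic and antagonist volumes add up quickly in a 1.3 g pup. Recalculate both and make fresh solutions. Injection injury or a toxic preparation is less likely, but look for head swelling or haemorrhage in the dead pups.

To distinguish these, split one litter between your usual injection, at the later age or under the replacement anaesthetic, and untreated controls. Survival implicates the old regimen without exposing more newborns to it. If deaths continue, compare vehicle with vector and review depth and volume.

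Check milk spots, colour and breathing at two, four and eight hours, then overnight and through 24 hours, with agreed humane endpoints. An empty stomach is a better warning than movement.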